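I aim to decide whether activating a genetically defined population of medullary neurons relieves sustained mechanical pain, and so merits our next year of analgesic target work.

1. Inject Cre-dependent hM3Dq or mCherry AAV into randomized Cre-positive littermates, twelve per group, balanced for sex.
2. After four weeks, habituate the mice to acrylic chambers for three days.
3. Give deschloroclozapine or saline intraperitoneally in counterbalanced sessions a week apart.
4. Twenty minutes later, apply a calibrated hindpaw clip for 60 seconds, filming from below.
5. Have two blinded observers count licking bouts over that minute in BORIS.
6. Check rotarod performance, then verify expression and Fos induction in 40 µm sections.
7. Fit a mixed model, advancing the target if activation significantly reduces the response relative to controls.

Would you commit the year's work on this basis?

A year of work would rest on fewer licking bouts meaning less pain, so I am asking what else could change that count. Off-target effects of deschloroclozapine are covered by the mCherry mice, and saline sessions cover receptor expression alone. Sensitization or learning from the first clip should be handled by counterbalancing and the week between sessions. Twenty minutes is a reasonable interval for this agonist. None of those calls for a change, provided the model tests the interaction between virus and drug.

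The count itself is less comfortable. What is the mouse doing when it is not licking? It might be comfortable, or busy with another response. Reasoning goes no further, but experimental findings with this assay, though limited, show that heightened pain can shift mice from licking to shaking the clipped paw. They then keep licking after the clip comes off, while controls soon settle. Neurons that worsen pain could therefore pass your test.

None of your controls would object. The switch would depend on both receptor and drug, just as analgesia would, so the mCherry and saline comparisons would look convincing. A sensitized mouse may run normally on the rotarod, Fos shows only activation, and blinded observers would agree on the same incomplete measure.

I would not commit yet. I would score seconds and bouts of both shaking and licking during the clip minute, and continue for five minutes after removal. More shaking with lingering licking would indicate worse pain. I would advance only if licking falls with nothing replacing it.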